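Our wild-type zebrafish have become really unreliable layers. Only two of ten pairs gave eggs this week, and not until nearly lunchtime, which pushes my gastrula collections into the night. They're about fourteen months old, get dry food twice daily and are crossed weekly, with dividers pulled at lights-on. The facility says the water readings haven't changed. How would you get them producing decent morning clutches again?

My best bet is that they're underfed for weekly breeding, with age starting to tell. Rest them for two to three weeks and add a daily feed of live brine shrimp, since egg production depends heavily on diet. Then cross each fish every other week, choosing round-bellied females.

Check the lighting today too, because the late laying could mean their dawn has shifted.

- Confirm that the timer gives 14 hours of light and 10 of darkness, and look for screens or lamps left on overnight. After any correction, allow a week or two.
- Measure the crossing tanks' temperature first thing, as they cool off the rack. Aim for 27 to 28°C.
- Set up two females per male after the afternoon feed. At lights-on, move them into fresh, warm system water, tilt the insert to make a shallow end and leave them undisturbed.

To separate fish from room, borrow some proven six-month-olds and cross them alongside yours. If they also lay late, suspect light or temperature. If they lay promptly, swap partners to see which sex is failing.

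Raise replacements now, since they'll take three to four months. Meanwhile, holding late clutches at about 24°C slows development, but for daytime gastrulae it's simpler to borrow morning eggs.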